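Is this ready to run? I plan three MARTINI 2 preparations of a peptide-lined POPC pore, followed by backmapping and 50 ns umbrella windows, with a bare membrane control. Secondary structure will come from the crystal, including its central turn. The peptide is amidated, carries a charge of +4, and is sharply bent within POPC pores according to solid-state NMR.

Best answer: Your replicas all begin from the same assignment, and agreement among such repeats can hide a common bias. Vaccine researchers face this when antibody potency is consistent within one rabbit cohort but inexplicably different in the next. In pore simulations, a copied hinge can trap U-shaped peptides and inflate an apparently converged free energy. Labs disagree about how generally this happens, so check for it with peptides that should span as helices.

That error requires the bend to misrepresent the pore-bound state. Your NMR places the bend inside the pore, which is exactly when a hinge should be kept. Go ahead with the crystal assignment, equilibrate each window for 500 ns before backmapping, discard the first 10 ns of atomistic sampling, and combine the windows by weighted histogram analysis.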